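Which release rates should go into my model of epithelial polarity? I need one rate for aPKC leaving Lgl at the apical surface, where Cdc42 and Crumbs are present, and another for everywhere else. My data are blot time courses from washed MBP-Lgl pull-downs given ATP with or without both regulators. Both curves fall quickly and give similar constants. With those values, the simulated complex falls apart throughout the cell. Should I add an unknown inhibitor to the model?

Remeasure the basal rate before adding anything. Your model needs release from a kinase that has just transferred phosphate and therefore holds ADP. Washing can strip that ADP without separating the proteins. Your constants may thus describe ATP entering empty kinase, skipping the slow exchange that the regulators are thought to control. That inflates the basal rate and flattens the spatial contrast.

1. Put washed beads in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Most importantly, preload half with 10 µM ADP, leaving half without nucleotide. Choose a loading time beyond which ATP-only release no longer decreases. Do not wash the ADP out.
3. Start each set with buffer, 100 µM ATP, regulators, or both. Use 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs C-terminal peptide. Include single regulators, plus an AMP-PNP control to test whether binding without hydrolysis is enough.
4. Collect samples over 15 minutes at 16 °C, normalizing kinase to bead-bound Lgl and to time zero.
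5. Fit F(t) = P + (1 − P)exp(−kt), with P the resistant fraction and k the release rate constant. For unloaded beads given ATP alone, 1 − P roughly estimates the empty fraction.
6. Base the apical rate on loaded beads with ATP plus regulators, and the basal rate on loaded beads with ATP alone. If the latter curve barely falls, k and P cannot be separated, so use its overall loss to set an upper bound.

Free ADP competes with ATP, so match their ratio across loaded reactions and check how your estimates depend on it. These are apparent rates on cool beads, and ADP occupancy in cells is plausible but unmeasured. State that assumption, and measure ADP dissociation before calling any parameter an exchange rate. An extra inhibitor deserves attention if preloading leaves the curves unchanged.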